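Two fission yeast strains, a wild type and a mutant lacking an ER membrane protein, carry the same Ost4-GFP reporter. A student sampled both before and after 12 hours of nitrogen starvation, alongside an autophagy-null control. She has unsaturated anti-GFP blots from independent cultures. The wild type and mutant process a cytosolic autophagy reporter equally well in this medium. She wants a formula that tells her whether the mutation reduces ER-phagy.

Start with how the two bands arise. Let T be the total reporter in a sample, d the fraction delivered to the vacuole, and p the fraction of delivered reporter that has been cleaved. GFP resists digestion fairly well, so the band intensities are approximately:

Free GFP: F = T × d × p

Full-length reporter: L = T × (1 − d × p)

Dividing removes the amount of reporter loaded:

R = F / (F + L) = d × p

A comparison of R therefore reflects delivery whenever p is similar between samples. That condition can fail when DTT is compared with starvation, because DTT can inhibit vacuolar proteolysis and lower p. Such a comparison needs microscopy of capture or delivery.

Here, both strains received only nitrogen starvation. Their equal processing of the cytosolic reporter also indicates comparable vacuolar proteolysis. Thus p cancels:

R(mutant) / R(wild type) ≈ d(mutant) / d(wild type)

The ordinary cleavage analysis is appropriate, and she can use the blots she has.

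1. Measure the free and full-length bands in each lane, subtracting local background.
2. Calculate R for every sample.
3. Confirm that starvation releases little or no GFP in the autophagy-null control.
4. Subtract each culture's starting R from its 12-hour R to obtain the induced increase.
5. Compare these increases between genotypes, treating independent cultures as the replicates. Report the difference with a confidence interval.
6. For a relative figure, divide the mutant's mean increase by the wild type's mean increase.

A value reliably below one indicates that the mutant delivers less of this ER reporter during starvation. Since the cytosolic reporter is processed normally, that would point toward a defect selective for ER-phagy. A value near one with a narrow interval would argue against a substantial defect at this time point.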